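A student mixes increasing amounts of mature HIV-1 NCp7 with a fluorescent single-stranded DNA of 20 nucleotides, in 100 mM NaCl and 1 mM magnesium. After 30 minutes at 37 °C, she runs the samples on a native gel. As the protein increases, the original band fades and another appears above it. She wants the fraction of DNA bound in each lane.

Bands on a native gel arise because molecules separate by charge, size and shape, all of which protein binding can change.

**1. When can NCp7 make DNA migrate faster?**

This happens with dilute single-stranded circles thousands of nucleotides long, given magnesium and nearly saturating protein. NCp7 bridges distant segments and shrinks the loose coil enough to outweigh the extra mass and neutralized charge. Counting only retarded material would then miss bound molecules.

**2. Does that affect this student's interpretation?**

It does not, because her DNA is only 20 nucleotides long and has no large coil to collapse. Binding makes it bulkier and less negative, so the upper band is the complex, as it is in an ordinary gel shift.

**3. How should she calculate the fraction bound?**

She should measure both bands, subtract the local background and calculate upper / (upper + lower) for each lane. After the routine check that total fluorescence is similar across lanes, she can plot this fraction against protein concentration.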